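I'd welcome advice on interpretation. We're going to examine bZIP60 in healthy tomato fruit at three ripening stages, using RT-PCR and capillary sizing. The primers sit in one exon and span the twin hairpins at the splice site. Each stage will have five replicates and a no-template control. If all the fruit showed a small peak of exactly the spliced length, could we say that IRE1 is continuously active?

Not knowing what the amplification itself contributes is the gap here. You are passing an unusual structure through a reaction assumed to do just one job. Such reactions can also remove or exchange pieces, and do so consistently enough to survive replication. For instance, acid used to unmask one group on a very electron-rich aromatic ring can also remove its bromine, probably by reversing the reaction that put it there.

Your counterpart to that ring is the folded, unspliced template. In Arabidopsis, PCR across bZIP60 can give a small, repeatable spliced-length peak with no splicing at all, probably because of the hairpins. I can only suspect the same in tomato, but it would make an idle pathway look permanently active. A no-template control has nothing from which to make that peak.

Before concluding anything, amplify tomato genomic DNA in replicate beside the fruit samples, keeping unspliced input, polymerase and cycling alike. Subtract whatever appears at the spliced position, and count only samples more than three standard deviations above the background mean. Also dilute the templates to test linearity. Should the unspliced signal saturate, give background-corrected copies per microgram from a spliced RNA standard curve, because a percentage would be inflated.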